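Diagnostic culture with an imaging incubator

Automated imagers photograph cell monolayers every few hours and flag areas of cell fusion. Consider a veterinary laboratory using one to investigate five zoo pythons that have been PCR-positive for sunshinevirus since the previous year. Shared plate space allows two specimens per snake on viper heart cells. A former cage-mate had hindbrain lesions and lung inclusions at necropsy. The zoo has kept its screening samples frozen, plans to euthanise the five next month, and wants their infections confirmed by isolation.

The telling detail is that these infections are many months old. By this stage, the organs with the clearest pathology are poor sources of culturable virus. Brain lesions are common and lung may contain inclusions, yet both tissues tend to fail in culture. Oral and cloacal shedding persists, and liver and kidney often yield virus. An imager cannot compensate for an inoculum with nothing viable in it.

Specimen selection therefore begins during life. Swab the mouth and cloaca weekly, combining the material in buffered saline and freezing a portion. Where time is short, swab on several occasions before death. Measure these and the zoo's stored swabs by qPCR, and assign the first well to each snake's richest sample. Older swabs deserve particular attention, because shedding is uneven and generally declines after around seven months. Selection is by rank, as no minimum load has been defined.

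Fear of contamination is a poor reason to discard this specimen. Vortex and clarify the fluid, pass it through a 0.45 µm membrane, and supplement the medium against bacteria and fungi.

The second well receives liver and kidney from necropsy, homogenised together and clarified. Pooling covers both organs with a single culture. Reserve brain and lung for microscopy, and store surplus swab fluid and tissue frozen.

Passage at roughly weekly intervals, review flagged images for syncytia, and verify by qPCR of the supernatant. Include wells inoculated with samples from uninfected snakes. When both specimens fail, return to another high-load swab.

Interpretation needs some care. Negative tissues do not exclude infection, and a swab isolate does not show that virus is present in lesions. Occasional weak swab signals with negative blood PCR may come from a cage-mate, although blood positivity can lag by weeks. These preferences rest on limited experience and should be checked with parallel specimens in acute cases, other hosts or other cell lines.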